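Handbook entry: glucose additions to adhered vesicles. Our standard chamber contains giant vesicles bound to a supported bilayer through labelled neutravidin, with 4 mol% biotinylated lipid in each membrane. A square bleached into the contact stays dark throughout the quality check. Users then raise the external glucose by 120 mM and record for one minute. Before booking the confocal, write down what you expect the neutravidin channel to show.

1. Predict dark, linker-free holes. Water blisters stretch bonds and push them aside intact, driving them much harder than the thermal motion that bleaching tests.
2. Draw the holes small and near the edge, without prominent rims, because crowding slows water and solute in the gap.
3. Record a lipid channel too, since each hole should match a membrane dome.
4. Sum background-subtracted neutravidin intensity over the adhered area, because evidence for conservation is still limited. A steady total supports displacement, while loss beyond photobleaching suggests breakage.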